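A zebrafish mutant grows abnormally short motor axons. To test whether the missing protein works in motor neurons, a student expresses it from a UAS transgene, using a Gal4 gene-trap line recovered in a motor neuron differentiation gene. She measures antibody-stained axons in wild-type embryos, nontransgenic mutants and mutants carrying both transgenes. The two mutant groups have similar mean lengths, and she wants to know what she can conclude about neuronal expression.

Question 1. The usual approach compares the expressing fish with nontransgenic mutants. What is its flaw?

Answer. It assumes that the Gal4 insertion does nothing. A trap can disable one copy of its host gene, which may shorten mutant axons further even if ordinary carriers look normal. Substantial rescue could then bring them back only to the nontransgenic mutant length. Whether this line does so must be measured.

Question 2. Which group should she add, and what should she calculate?

Answer. She needs mutants with one copy of the same Gal4 insertion and no rescue transgene. Call their mean D, the expressing mutants' mean R, and the wild-type mean W. Length recovered is R − D, reported with its confidence interval, and the fraction rescued is (R − D)/(W − D). Comparing D with nontransgenic mutants estimates the driver's own effect.

Question 3. What can she claim in the meantime?

Answer. She can say only that normal length was not restored. Her present groups cannot distinguish ineffective expression from rescue that cancels harm done by the driver.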